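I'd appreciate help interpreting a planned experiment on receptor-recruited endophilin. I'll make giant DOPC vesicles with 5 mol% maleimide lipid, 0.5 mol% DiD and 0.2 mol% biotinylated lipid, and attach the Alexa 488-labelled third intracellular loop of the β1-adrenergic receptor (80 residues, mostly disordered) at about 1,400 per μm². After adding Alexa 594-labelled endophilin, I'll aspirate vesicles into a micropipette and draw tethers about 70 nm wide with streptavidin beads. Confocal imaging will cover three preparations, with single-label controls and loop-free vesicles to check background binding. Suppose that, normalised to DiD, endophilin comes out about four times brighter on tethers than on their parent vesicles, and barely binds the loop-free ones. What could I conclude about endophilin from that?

Let's ask what else each component does, starting with the loop. Crowded disordered chains can favour curved membrane and could carry endophilin along. At 1,400 per μm², though, each has about 700 nm², while an 80-residue coil of roughly 3 nm radius covers about 30 nm². That's around 4% coverage. Fourfold sorting needs about 1.4 kT per complex, and such sparse, small chains on a 35 nm radius should supply only a small fraction of that.

Next we have the maleimide, which can capture protein cysteines or hydrolyse to an anionic headgroup that attracts endophilin. Our loop-free vesicles barely bind, so neither route contributes much.

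Finally, DiD could mislead us through polarisation, its own sorting or energy transfer from Alexa 594. At this label density and tether width, we'd expect modest shifts, well short of fourfold.

We can conclude that the loop recruits endophilin to an otherwise poorly binding membrane, and that the recruited endophilin prefers high curvature, with about fourfold enrichment per membrane area, as expected for its BAR domain. The loop may become enriched too, simply by travelling with it. Because we pulled the tethers ourselves, this demonstrates curvature sorting without establishing that endophilin generates tubes.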